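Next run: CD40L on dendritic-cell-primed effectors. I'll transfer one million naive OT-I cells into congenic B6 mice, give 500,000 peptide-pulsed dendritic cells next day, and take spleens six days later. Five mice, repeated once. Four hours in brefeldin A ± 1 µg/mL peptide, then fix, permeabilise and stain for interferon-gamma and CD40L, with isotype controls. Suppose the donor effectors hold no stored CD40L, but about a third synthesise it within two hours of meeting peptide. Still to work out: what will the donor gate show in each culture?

With peptide, about a third of the donor gate should stain for CD40L. Most donor cells should make interferon-gamma, so the CD40L-positive cells will lie mainly in the double-positive quadrant. Without peptide, both stains should sit near the isotype background.

There is no stored CD40L, so permeabilising unstimulated cells reveals nothing. Synthesis starts within two hours of peptide, leaving at least two more for protein to accumulate. Brefeldin A blocks export while allowing translation, so new CD40L stays inside the cell, where staining after permeabilisation will detect it. The same applies to interferon-gamma.

Could a million cells with one receptor behave differently from a normal mouse's own responders? They could, since that far exceeds the natural precursor number and can alter differentiation. But that bears on extending the result to endogenous CD8 T cells. The congenic gate contains only the transferred cells, whose behaviour is already specified, so the prediction is unchanged.

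For each mouse, I'll record the percentage of donor cells positive for CD40L with peptide, minus its unstimulated value.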